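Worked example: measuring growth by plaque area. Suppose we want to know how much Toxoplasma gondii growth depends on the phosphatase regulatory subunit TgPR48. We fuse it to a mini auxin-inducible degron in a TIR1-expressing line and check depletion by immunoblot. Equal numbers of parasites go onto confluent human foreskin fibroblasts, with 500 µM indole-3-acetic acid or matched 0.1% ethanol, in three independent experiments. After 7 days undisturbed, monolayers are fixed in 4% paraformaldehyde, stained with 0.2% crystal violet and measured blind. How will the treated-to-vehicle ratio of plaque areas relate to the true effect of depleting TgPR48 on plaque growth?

Let's put the clocks side by side. Auxin degrons in Toxoplasma typically clear their targets within an hour to a few hours, a division takes roughly 6 to 8 hours, and a lytic cycle takes about two days. Our assay lasts 168 hours. The first invasion may happen with TgPR48 still present, but almost all plaque expansion happens after depletion.

Could the auxin run out while we leave the plates alone? In roughly 2 mL, 500 µM gives us a micromole, vastly more than the TIR1 present, and degrading the target doesn't consume it. Chemical breakdown and host metabolism can remove some, but this is a generous dose in a dark incubator. We would probably need to lose most of it before the protein recovered, so a late rescue is unlikely.

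Could auxin itself shrink the plaques? The ethanol is matched, but the indole-3-acetic acid is not. However, fibroblasts and TIR1 parasites generally tolerate this dose for a week, so any effect should be small beside a substantial knockdown phenotype. The untagged TIR1 line with and without auxin would confirm that, and matters most if our difference is only around 10 to 20%.

Finally, could the readout saturate? A seven-day plaque is very roughly 0.2 to 1 mm², so a hundred cover about 2 to 10% of a 950 mm² well. At an ordinary inoculum, we have plenty of monolayer and little merging. At the other extreme, a severe defect could leave plaques too small to see, so we should count them as well.

We should therefore expect the ratio to track the true effect of depletion on plaque growth closely. A ratio of 0.3 would mean about 70% less plaque area, reflecting replication, egress, motility and invasion together. If plaques vanish, we report growth below the detection limit.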